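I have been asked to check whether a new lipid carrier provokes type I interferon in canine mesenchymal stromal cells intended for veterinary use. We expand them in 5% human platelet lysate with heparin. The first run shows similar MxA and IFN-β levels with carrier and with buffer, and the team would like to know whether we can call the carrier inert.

I cannot say yet, because my buffer wells might already be stimulated. Platelet lysate can activate interferon signalling in glioblastoma cells, even when reduced, although I do not know whether it does in these. I will adapt some to 10% fetal bovine serum for two or three passages, then compare unstimulated cells in lysate, serum, and serum plus heparin, calculating every 2^(−ΔΔCt) against the serum control. If lysate raises the baseline, I will retest the carrier in serum once those cells are quiet and respond to interferon and transfected poly(I:C).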